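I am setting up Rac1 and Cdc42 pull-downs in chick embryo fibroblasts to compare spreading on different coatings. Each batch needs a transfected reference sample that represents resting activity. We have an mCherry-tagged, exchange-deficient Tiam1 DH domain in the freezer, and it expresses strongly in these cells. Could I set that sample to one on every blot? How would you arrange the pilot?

People commonly treat a catalytic mutant as a blank, but removing catalysis need not remove binding. The DH domain is also where non-muscle myosin II holds and suppresses Dbl-family GEFs. Your fragment could crowd native GEFs off myosin and inflate the very activity you mean to call resting.

Make mCherry alone your reference. On a single coating, compare it with the mutant and with an equally expressed wild-type fragment, using identical serum conditions and time after plating. Express each result as active over total GTPase, divided by that ratio for mCherry. Read both GTPases, since fibroblasts may respond through Rac1.

Add mCherry cells given 50 µM blebbistatin for 30–60 minutes, alongside vehicle, to see what releasing GEFs by another route does. Then recover an endogenous GEF with an antibody directed outside its DH domain and measure myosin IIB per unit of GEF. Less myosin together with more active GTPase would point toward competition.

This effect has not appeared consistently across labs, so let the pilot establish whether your fibroblasts show it.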